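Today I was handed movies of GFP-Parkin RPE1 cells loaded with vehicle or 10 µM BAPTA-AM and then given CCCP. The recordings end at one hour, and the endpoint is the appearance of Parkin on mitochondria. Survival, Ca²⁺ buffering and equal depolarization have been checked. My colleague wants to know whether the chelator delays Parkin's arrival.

This dose would worry me if I were measuring mitochondrial clearance, because it can stall general autophagy and mimic a selective defect. I would then choose the concentration using LC3 blots with and without bafilomycin. Here, though, the endpoint is Parkin recruitment, which precedes engulfment and does not require lysosomal degradation. That titration is unnecessary for this question. I will blind the movies, score each cell's time to recruitment, retain nonresponders in the analysis, and compare treatments across independent experiments. My conclusion will concern Parkin's arrival.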